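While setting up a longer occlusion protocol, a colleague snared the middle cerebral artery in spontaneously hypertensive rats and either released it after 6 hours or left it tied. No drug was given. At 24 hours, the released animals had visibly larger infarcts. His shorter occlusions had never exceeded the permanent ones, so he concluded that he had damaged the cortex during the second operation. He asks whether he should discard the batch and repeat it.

He should keep the batch. His diagnosis assumes that nothing can exceed permanent occlusion, yet in this preparation a 6-hour release can give about one and a half times that volume. Release at 2 or 4 hours offers no warning, because reflow can stop helping well before it starts harming.

Before faulting his surgery, he should make three checks.

1. Calculate volumes indirectly, summing (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. An excess caused by late reflow can survive this correction.
2. Divide contralateral by ipsilateral hemisphere volume. A lower ratio in released rats means more swelling, which fits reperfusion injury.
3. Examine shams given both operations, and review anesthesia, feeding and glucose before release. Undamaged shams argue against surgical trauma.

Not all laboratories see this effect, and the supporting evidence is sparse, so he should confirm it in a fresh randomized batch. It would not establish greater long-term tissue loss. Any later drug test should retain the permanent group and judge treatment against vehicle animals released at the same hour.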